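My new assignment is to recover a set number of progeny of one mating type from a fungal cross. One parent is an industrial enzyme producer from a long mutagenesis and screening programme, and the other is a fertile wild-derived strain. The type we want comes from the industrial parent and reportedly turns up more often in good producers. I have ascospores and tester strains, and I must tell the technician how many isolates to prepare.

Ordinarily I would double the target, but that assumes both types survive equally. This parent may carry rearrangements and harmful mutations that remove spores before I can pick them. Random sampling would simply reproduce the shortage. The report about good producers describes enrichment, which is possible even if only a quarter of all progeny have that type.

So I will first measure the wanted fraction, p, in 50–100 unselected viable isolates from these parents. I will plate thinly, wait for slow germlings, pick everything on each plate and type against both testers. The skew could be large or absent, and another pair's ratio cannot settle that.

For k wanted strains, I expect to type k/p isolates. For about 95% assurance, I will find the smallest n with np − 1.645√(np(1−p)) ≥ k − 0.5, then repeat at the lower confidence limit of p. The technician gets that cautious number divided by our establishment rate. I will freeze spare spores and check the final fraction and its interval against my estimate.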